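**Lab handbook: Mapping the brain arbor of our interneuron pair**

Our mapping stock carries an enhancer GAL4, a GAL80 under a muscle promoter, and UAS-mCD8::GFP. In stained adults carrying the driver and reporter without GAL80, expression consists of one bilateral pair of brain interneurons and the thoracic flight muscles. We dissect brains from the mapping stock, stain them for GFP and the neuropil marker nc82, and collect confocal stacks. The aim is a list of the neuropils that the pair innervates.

1. **Trace all labeled neurites from the two somata and assign them to the pair.** Direct assignment is sound because these are the only neurons that the parent driver labels. GAL80 stocks need more care when the driver includes other neurons, since repression can fail in whole groups and leave their fibers mixed with the target's. Here, even complete failure would add only flight muscle, which is discarded with the thorax. No competing arbors need to be excluded.

2. **Follow each branch through individual sections.** A maximum projection hides depth and can make a fiber appear to enter a region that it merely passes over.

3. **Locate the endings against nc82.** The counterstain supplies the neuropil boundaries. Record branching within a region separately from passage through it, because a passing fiber does not establish innervation.

4. **Repeat the tracing in several brains.** This separates consistent features from dissection damage and individual variation.

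5. **Report the neuropils for the pair together.** The two cells may overlap, and our question does not require separating them.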